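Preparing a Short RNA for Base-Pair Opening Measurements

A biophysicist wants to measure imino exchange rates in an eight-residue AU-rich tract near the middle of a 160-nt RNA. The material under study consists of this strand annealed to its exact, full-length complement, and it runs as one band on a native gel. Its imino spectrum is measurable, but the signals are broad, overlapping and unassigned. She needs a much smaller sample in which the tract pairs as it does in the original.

Shortening an RNA is hazardous when a single strand folds into several domains. A cut may release one side of a helix to pair elsewhere, or remove a nucleotide that supports a distant hairpin. The native fold can then disappear and return as the chain gets shorter, and the ends must be found by comparing many fragments, ultimately at single-nucleotide spacing.

Here every nucleotide has a known partner on the complementary strand. Cutting both strands at the same base pair leaves no unpartnered segment, and a continuous duplex has no tertiary core to disrupt. One conventionally designed fragment is therefore appropriate.

1. Choose a window of about 20 base pairs centred on the tract. This leaves about six pairs on each side to separate it from the fraying ends.

2. Adjust the window slightly to finish on GC pairs where possible, since these fray less.

3. Obtain both strands by chemical synthesis, after the routine check that neither favours a competing hairpin or self-dimer.

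4. Mix equal molar amounts in the buffer used for the long duplex, heat briefly and cool slowly.

5. Confirm a single duplex species on a native gel, and use a UV melting curve to check that it melts well above the measurement temperature.

6. Record a 1D imino spectrum and a NOESY, and assign the signals by walking between adjacent pairs. Weak or absent terminal signals are expected and do not indicate misfolding.

7. Measure exchange by magnetisation transfer from water, holding temperature and pH constant and controlling the concentration of exchange catalyst.

Base-pair opening in a regular duplex depends chiefly on the nearby sequence, which this design preserves. There is no reason to screen a series of lengths before beginning the measurements.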